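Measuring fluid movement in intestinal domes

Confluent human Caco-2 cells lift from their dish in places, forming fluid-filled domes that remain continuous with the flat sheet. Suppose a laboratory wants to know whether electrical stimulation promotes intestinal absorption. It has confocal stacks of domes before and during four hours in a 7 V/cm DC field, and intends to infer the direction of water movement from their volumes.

Before interpreting volume, stop the surrounding sheet from moving. DC fields can drive collective migration, called electrotaxis, which probably breaches the dome's rim. A dome can then shrink even while transport is filling it.

Titrate the PI3K inhibitor LY294002 on flat monolayers until velocity along the working field approaches zero. Start near 25 µM, since twice that can reverse migration. Remove drug-absorbing silicone stencils, preincubate for an hour, and maintain the dose during perfusion. Run field and sham conditions with and without inhibitor, imaging domes and their surroundings at least every ten minutes.

Stalling can be patchy, so measure velocity around every dome. Set one cutoff from sham motion, blind to volume, and report domes exceeding it separately. Divide each remaining volume by its baseline and compare with drug-treated shams. Expect inflation, and accept shrinkage as outward transport only after excluding movement and leaks.

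Support comes from one kidney line and one inhibitor, which might itself alter transport. Check that your intestinal domes shift toward inflation as local speed falls, and report direction rather than rate.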